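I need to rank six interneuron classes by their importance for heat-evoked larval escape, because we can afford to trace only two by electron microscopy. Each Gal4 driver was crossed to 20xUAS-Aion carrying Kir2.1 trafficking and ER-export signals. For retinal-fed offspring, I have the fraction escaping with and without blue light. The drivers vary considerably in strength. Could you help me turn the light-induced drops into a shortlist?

Establish that each cross behaves normally unlit before ranking anything. Aion with these signals can impair behavior at 20xUAS without activation. A strong driver could therefore depress the starting score, leave little for light to remove, and push an important class down your shortlist.

1. Test each unlit, retinal-fed cross alongside its driver-only and effector-only controls.

2. Where they differ, eliminate light leaks during rearing and handling, give 595 nm closing light, and repeat.

3. Where the deficit survives, move to 5xUAS at the same landing site. This is the preferred starting level for this construct, but it is supported in only one neuron type, so recheck every baseline. Validated 20xUAS KCR1 lines are an alternative, as that opsin can be tolerated at high expression with the same signals. They need the baseline check too.

4. Confirm inhibition and recovery, benchmarking inhibition against GtACR1 or Kir2.1 under each driver.

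5. Rank the drops, with confidence intervals, only for crosses that pass. Treat the others as unresolved, and retest them before committing microscope time.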